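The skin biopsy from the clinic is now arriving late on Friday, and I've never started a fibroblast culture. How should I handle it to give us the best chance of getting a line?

I'd set up explants on Friday, but a biopsy in medium at 4 °C will keep until Saturday, and usually Monday. Send the clinic sterile medium beforehand, specifying no formalin or freezing.

1. Prepare high-glucose DMEM with 20% FBS, penicillin/streptomycin and 0.25 µg/ml amphotericin B. Include 1 mM pyruvate and 50 µg/ml uridine if mitochondrial disease is possible.
2. In a class II cabinet, wash the tissue three times in PBS with antibiotics and trim off the fat.
3. Keeping it wet, cut it into 1 mm pieces containing dermis.
4. Place three pieces per well across two six-well plates, as insurance against contamination. Let them stick for 5 to 10 minutes, or anchor them under sterile coverslips, because floating pieces won't grow.
5. Gently add about 0.8 ml medium and leave undisturbed in a well-humidified incubator at 37 °C with 5% CO2.
6. Add 0.2 ml on Sunday or Monday, build up to 2 ml over the week, then feed twice weekly.
7. Expect keratinocytes first and fibroblasts within one to three weeks. Passage once outgrowths are dense, test for mycoplasma, and freeze several vials by passage 3.

Collagenase digestion can be faster, but explants are more forgiving. Keep feeding the pieces after passaging for a second crop, and give slow ones five weeks.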